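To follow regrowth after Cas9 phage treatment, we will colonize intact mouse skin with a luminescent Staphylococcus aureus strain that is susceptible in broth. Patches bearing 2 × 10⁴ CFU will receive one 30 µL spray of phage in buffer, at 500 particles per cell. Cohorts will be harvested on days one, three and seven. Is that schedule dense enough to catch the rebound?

The schedule assumes an initial decline, which here requires cells to keep working long after their liquid has vanished. Drying tends to idle the machinery on which any introduced gene relies.

This spray offers roughly 15 wet minutes for killing that takes hours. Counts may never drop, probably because too little Cas9 gets made, and you could mistake that for complete regrowth by day one.

Secure the decline first by keeping the site moist with hydrogel. Spread 10 µL of phage at 10⁹ particles/mL in 40 µL of compatible, antimicrobial-free gel, and treat non-targeting controls the same way. If it dries early or is groomed off, give every group a non-absorbent cover and recover its bacteria at harvest. Fix the later dates once you have confirmed a reduction at 24 hours.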